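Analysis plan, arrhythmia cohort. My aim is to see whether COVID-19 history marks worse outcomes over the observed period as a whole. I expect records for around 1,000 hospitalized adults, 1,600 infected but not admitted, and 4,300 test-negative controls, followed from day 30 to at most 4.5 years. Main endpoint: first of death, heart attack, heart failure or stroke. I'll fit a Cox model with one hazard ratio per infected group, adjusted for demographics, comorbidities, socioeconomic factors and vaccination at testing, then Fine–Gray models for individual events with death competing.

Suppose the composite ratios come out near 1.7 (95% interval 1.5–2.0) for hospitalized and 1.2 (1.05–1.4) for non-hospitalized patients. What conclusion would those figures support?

Consider what a hospitalized patient passes through. The first days bring inflammation, hypoxia and a tendency to clot. By day 30 much of this has subsided, although recovery may be incomplete, and over the following years age and underlying disease increasingly govern risk. A non-admitted patient has usually recovered before the clock starts. Both are therefore observed as survivors with a history of infection, which is the state of interest.

That course makes a changing hazard ratio plausible, with an early excess that fades. A single Cox ratio then acts as a summary weighted by when events occur and how long people are followed. This would mislead if it were read as the risk in year four, but the stated aim concerns the period as a whole. Overturning that reading would require a substantial reversal later on, and mere fading would not do it. Changing covariate effects are likewise unlikely to erase a ratio of 1.7.

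Patients also bring their earlier health with them. Frailty influences admission, and controls had their own reasons for testing. Modest residual confounding could account for 1.2 and part of 1.7. This limits causal claims, but a history can mark risk without causing it.

The figures would support the conclusion that, among those followed from day 30, COVID-19 history marks a higher adjusted rate of death, heart attack, heart failure or stroke over follow-up of up to 4.5 years. Relative to test-negative controls, the hazard averaged about 70% higher after hospitalization (interval 50–100%) and about 20% higher without admission (5–40%), the latter being the less secure finding. These are period-wide associations and do not show that the excess was constant or persisted to the end. The Fine–Gray models can then describe how the cumulative incidence of each nonfatal event differs.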